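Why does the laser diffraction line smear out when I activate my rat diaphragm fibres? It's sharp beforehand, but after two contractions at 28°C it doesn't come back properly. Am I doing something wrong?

Most likely the sarcomeres are becoming uneven because the fibre is yielding at its attachments. Some broadening during activation is normal, but a line that stays smeared after relaxation means some regions have been overstretched while others shortened. Assuming these are skinned fibres, that happens easily at 28°C, even with careful handling.

I'd first reduce the time spent active and warm. Set sarcomere length to about 2.5 to 2.6 µm and soak for two minutes in preactivating solution with about 0.1 mM EGTA, so calcium rises quickly and evenly. Activate at around 5°C, transfer to 28°C for just the few seconds you need, then relax immediately. If the experiment allows it, simply working at 15°C is easier.

Look along the fibre afterwards. Stretched ends with shorter central sarcomeres point to the attachments, and fixing the tips is the usual remedy. With the fibre in cold rigor, apply about 1% glutaraldehyde in rigor solution with 30% glycerol and a little toluidine blue to the ends only, using gloves and ventilation. Start with 30 seconds, rinse well, relax, and clip over the fixed parts, keeping the fibre straight between the hooks.

If the ends hold but disorder appears throughout, especially with slow relaxation or raised resting tension, the core may be running short of ATP. Use fresh solutions with about 5 mM MgATP, 15 to 20 mM creatine phosphate and creatine kinase, with pH set at the working temperature, and choose thinner fibres. A single bad patch suggests a dissection injury instead, so discard that fibre and handle the next only by its tips.

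You're aiming for a resting line that returns to within about 0.1 µm of its starting sarcomere length, with force within 10% of the first contraction. If you need long activations, try Brenner's method of a brief unloaded shortening and rapid restretch every five seconds or so, which helps preserve the pattern.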